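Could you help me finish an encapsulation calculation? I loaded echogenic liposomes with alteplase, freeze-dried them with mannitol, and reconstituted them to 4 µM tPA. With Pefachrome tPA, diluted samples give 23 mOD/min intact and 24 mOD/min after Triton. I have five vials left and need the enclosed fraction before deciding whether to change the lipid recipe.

Keep the recipe for now. Your substrate may already reach the enclosed alteplase, so similar rates needn't mean empty liposomes.

Incubate intact and Triton-lysed aliquots with 16 µM active PAI-1 for five minutes, alongside volume-matched, inhibitor-free partners. Calculate percent enclosed as 100 × (intact rate with PAI-1)/(intact rate without). The intact sample will probably look incompletely inhibited. That remainder is the cargo, shielded from the protein inhibitor, as long as the lysed sample goes nearly silent.

Experience varies between labs, so test Triton on free alteplase too. If correcting for its effect reveals a clear gain on lysis, treat your percentage as an underestimate.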